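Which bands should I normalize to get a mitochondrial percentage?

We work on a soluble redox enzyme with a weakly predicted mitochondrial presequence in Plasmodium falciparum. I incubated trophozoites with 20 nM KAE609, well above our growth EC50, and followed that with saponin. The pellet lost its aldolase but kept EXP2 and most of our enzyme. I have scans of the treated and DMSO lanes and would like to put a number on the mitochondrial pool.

Divide enzyme/EXP2 in the treated lane by enzyme/EXP2 in the DMSO lane, but do it on a new sample given 1 µM. Your present scans may overstate the pool. Growth potency does not predict leakage, and aldolase can clear at doses that leave other cytosolic proteins trapped, even 100 nM.

Set up 0, 100 nM and 1 µM for 2 h, using synchronized 30–34 h parasites at normal sodium. Without removing the drug, bring saponin to 0.05% from a lot known to give drug-dependent aldolase release. After two PBS washes, solubilize in 2% SDS and run matched parasite equivalents. Should aldolase reappear, suspect rings or the detergent before the dose.

Mitochondrial signal can withstand 1 µM, so what persists there suggests an organellar or membrane-bound pool. If the ratio is still declining, test further concentrations until it levels off. The dose guidance comes from a single enzyme, so ideally confirm that yours washes out fully without its presequence. Calling the remainder mitochondrial also takes colocalization and a retained soluble matrix marker.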